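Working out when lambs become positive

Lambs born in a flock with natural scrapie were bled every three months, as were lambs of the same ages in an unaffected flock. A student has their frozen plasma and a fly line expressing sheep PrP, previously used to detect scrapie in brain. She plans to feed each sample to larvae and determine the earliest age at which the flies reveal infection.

Most people would look for the first bleed yielding RT-QuIC-positive heads. However, exposure has two separable outcomes: brain produces seeding and illness, while infected plasma can produce illness alone. That first positive might never arrive.

It follows that onset must be read from illness. Flies also weaken naturally, so compare climbing slopes and survival against matched uninfected plasma. Plasma might harm any fly, so require no difference in non-PrP flies with the same driver. The earliest bleed significantly accelerating PrP-dependent decline marks presumptive detection. Evidence is sparse and early effects are weaker, so verify infection independently in the lambs.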